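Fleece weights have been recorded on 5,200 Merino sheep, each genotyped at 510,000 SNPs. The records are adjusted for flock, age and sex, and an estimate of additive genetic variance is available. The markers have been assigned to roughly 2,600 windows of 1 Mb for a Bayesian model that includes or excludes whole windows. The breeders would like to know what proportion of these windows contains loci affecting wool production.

A fleece record is the sum of causal effects and noise. The causal loci occupy a proportion P of the W windows, and genotyping merely places markers around them. Thus P does not depend on marker density.

The ability to fit noise does. With about a hundred SNPs per sheep, empty windows can appear useful, which probably explains why a common-variance fit can include nearly all of them, even in agreeing chains. With window-specific variances, exclusion and a tiny variance explain the data equally well, so P lingers near its initial value. It follows that we should learn P with fewer markers and a common variance, then fix it at full density.

First, thin evenly to about 50,000 SNPs. Let each of the m SNPs in an included window enter with probability min(1, k/m), taking k = 10.

About P × W × k SNPs then have effects. Each contributes roughly Hσ² to the additive variance Va, where H is mean heterozygosity and σ² is the common effect variance. Solving at the starting value P₀ gives σ² the prior mean Va/(H × P₀ × W × k).

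With w windows included, a uniform prior makes P's conditional density proportional to P^w × (1 − P)^(W − w). Therefore draw from Beta(1 + w, 1 + W − w) every iteration, starting chains at 0.04 and 0.4.

Estimates near one, or tied to their starts, are suspect. The approach rests on a few simulations of each stage separately, leaving real traits, rare variants and major genes untested. Check recovery by simulating known P on these genotypes. If it fails, thin further or report several assumed values.

Finally, fit all SNPs in the same windows with P fixed at the pilot's posterior mean, k = 2 and a recalculated variance prior. Variances may now differ among windows. Repeat at the pilot's credible limits. Since P × W counts occupied windows, keep it roughly constant if you narrow them.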